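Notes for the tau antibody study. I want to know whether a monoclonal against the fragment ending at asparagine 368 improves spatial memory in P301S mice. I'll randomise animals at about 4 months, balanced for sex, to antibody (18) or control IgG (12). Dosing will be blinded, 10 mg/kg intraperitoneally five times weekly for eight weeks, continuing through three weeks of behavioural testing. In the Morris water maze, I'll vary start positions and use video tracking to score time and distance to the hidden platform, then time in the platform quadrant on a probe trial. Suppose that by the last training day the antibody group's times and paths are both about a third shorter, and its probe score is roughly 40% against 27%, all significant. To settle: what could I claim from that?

P301S mice develop motor problems as they age, so faster escape could simply mean better swimming. However, that would shorten the time without shortening the route. Here both fall by about a third, which implies similar swim speeds and more direct navigation.

The probe trial supports this. Chance is 25%, so controls at 27% show little preference, while treated mice at 40% are concentrating their search where the platform used to be. Varied starts rule out a memorised sequence of turns. Randomisation, blinding and control IgG cover allocation bias, handling and the general effects of injected antibody, and the unequal group sizes cost only a little power.

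Dosing continues through testing, so the result describes performance on treatment. Tau clearance and lasting benefit would need their own measurements, and restoration to normal would need a wild-type comparison.

I could claim that the antibody against the tau fragment ending at asparagine 368 improves spatial learning and memory in the water maze in P301S mice, relative to control IgG, on this regimen.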